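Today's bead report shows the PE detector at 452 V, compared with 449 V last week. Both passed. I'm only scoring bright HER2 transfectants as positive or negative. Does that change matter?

No, that change doesn't matter. A 3 V shift is ordinary variation between bead runs, and both passed. The QC software adjusts the voltage to keep the beads at their target brightness, so small movements are expected. Even if you applied the extra 3 V to an otherwise identical instrument, the signal would rise by only about 5%, far too little to turn a bright HER2 transfectant into a negative or the reverse.

Run with your usual settings, set the gate on untransfected or mock-transfected cells stained with the same antibody, and check that your positive control is on scale. There is no need to repeat the beads or last week's samples. I'd only mention it to whoever looks after the cytometer if QC starts failing or the voltage keeps climbing by tens of volts.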